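A hasty reader takes a high suppression score in visual search to mean a gifted learner. The score measures how much less a distractor slows someone when it appears in its usual place. Yet distractible people have more slowing to lose, so they also score highly. In general, a measure with two inputs cannot be credited to one until the other is held steady.

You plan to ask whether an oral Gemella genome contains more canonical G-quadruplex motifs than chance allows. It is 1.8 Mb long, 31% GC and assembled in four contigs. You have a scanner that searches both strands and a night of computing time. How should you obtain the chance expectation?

Motif counts also have a second input.

| Visual search | Genome |
|---|---|
| Suppression score | Excess of motifs |
| Learning | Specific enrichment |
| Distractibility | Local guanine richness |
| Adjusting for distraction | Retaining local composition |

Accidental motifs become much commoner where guanines crowd together. Randomizing entire contigs would spread those guanines out, understate chance and suggest false enrichment. Unlike distractibility, which is adjusted for statistically, this input can be built into the controls.

The scale has to be learned: in low-GC bacteria, G-rich patches often extend a kilobase or more. Cut each contig into 1-kb windows, shuffle each while preserving dinucleotides, and rejoin them in order. Scan 1,000 such genomes, and calculate p as (1 + shuffles reaching the observed count)/1,001. Base your claim on that value, and report a 200-bp version alongside it.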